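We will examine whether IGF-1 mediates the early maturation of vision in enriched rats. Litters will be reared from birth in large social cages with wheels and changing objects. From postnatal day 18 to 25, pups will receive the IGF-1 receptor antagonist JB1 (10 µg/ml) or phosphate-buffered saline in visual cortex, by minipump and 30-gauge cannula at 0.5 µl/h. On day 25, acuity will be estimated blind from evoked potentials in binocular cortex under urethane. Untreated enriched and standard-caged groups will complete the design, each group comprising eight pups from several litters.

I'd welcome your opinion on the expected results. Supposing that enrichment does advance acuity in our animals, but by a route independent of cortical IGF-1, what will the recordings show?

If enrichment acts independently of cortical IGF-1, blocking the receptor should leave its benefit intact, and JB1-treated pups should resemble the other enriched animals.

That expectation would fail if a week of JB1 damaged the cortex enough to lower acuity, imitating a specific block. IGF-1 does support neuronal survival, but the dose is only 5 ng an hour, or under 1 µg in total, of a competitive peptide that is diluted and degraded in tissue. Infusion also begins after the main period of developmental neuron death, when cortical cells have several other sources of trophic support. The saline group shares any effect of the cannula and fluid, and a modest loss of response amplitude would barely move an extrapolated acuity threshold. Impairment sufficient to erase the enrichment effect is therefore unlikely.

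The straightforward prediction holds. On day 25, the JB1, saline and untreated enriched groups should all show well-formed evoked potentials and similar acuities, with all three resolving finer gratings than the standard-caged pups.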